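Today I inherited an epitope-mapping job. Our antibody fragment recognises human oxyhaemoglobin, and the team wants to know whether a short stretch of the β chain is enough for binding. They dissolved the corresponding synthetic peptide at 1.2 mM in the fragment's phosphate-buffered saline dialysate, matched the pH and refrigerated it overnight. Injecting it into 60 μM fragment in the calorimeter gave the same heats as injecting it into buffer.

A night at millimolar concentration without reductant would worry me if the syringe had held oxyhaemoglobin, whose autoxidation probably damages binding surfaces and can hide an interaction. But this is a synthetic peptide with no haem, so that source of oxidants is absent and I need no protective β-mercaptoethanol. I will subtract the peptide blank as usual, repeat at another temperature in case the enthalpy is near zero, and check by pull-down. If those are negative too, I will report that the isolated stretch shows no detectable binding.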